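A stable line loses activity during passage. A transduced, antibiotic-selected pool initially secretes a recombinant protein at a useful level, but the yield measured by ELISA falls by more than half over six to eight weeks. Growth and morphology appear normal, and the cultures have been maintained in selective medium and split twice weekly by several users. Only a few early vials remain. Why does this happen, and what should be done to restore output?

Most likely, low producers are outgrowing high producers in the mixed pool, often alongside promoter silencing. Selection preserves antibiotic resistance without guaranteeing secretion.

Thaw one early vial and bank 10 to 20 more before anything else. Compare early and late cells for 24-hour secretion per cell on one ELISA plate, and test for mycoplasma. Falling transgene copy number by qPCR suggests overgrowth or cassette loss, while unchanged copies with less mRNA suggest silencing.

Produce from the new bank, restarting every three to four weeks under one shared splitting protocol. For a lasting fix, isolate clones and keep those whose output holds for eight weeks. If those also fade, rebuild with an EF1α promoter or a chromatin-opening element, and link resistance downstream of the product through an IRES.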